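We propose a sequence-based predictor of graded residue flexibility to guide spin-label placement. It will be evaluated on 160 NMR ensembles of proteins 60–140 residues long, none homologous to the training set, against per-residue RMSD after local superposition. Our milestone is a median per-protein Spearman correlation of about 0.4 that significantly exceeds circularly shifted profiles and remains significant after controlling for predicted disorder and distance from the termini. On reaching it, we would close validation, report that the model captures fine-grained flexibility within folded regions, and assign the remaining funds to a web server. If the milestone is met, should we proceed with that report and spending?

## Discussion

Could the result be chance or leakage? With 160 proteins and no training homologues, I doubt it. Could floppy tails explain it? The disorder and terminus controls largely cover that. Local superposition also limits artefacts from domain motion.

What else could produce 0.4? Within folded regions, loops and turns usually have higher local RMSD than helices and strands. Suppose 40% of residues are in loops, and their mean sits one within-class standard deviation higher. A simple loop label then gives a correlation of about 0.44. Secondary structure is roughly 80% predictable from sequence, so a predicted label might reach 0.3. Graded probabilities and glycine content could plausibly close the gap. The milestone is about what I would expect from a model that only finds loops.

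Would the planned controls expose such a model? Circular shifts move predicted loops off the real ones, so it would beat that null easily. Disorder scores only partly track short loops in folded domains. A leftover correlation of just 0.1, with a spread of 0.2 across 160 proteins, would stand about six standard errors above zero. Significance is therefore a very low bar.

Does the target itself measure motion? Only in part. Ensemble spread also reflects sparse restraints and the refinement method, and loops often have fewer restraints. Someone placing a spin label often needs to choose among sites on one helix. This milestone does not test that ranking.

I would not proceed with that report or spending on this milestone alone. I am quite sure it cannot establish the claim, though the model may still be good. First test whether it adds a useful margin over a baseline of predicted secondary structure and residue type, including within individual helices, strands and loops. If it does, report graded prediction of ensemble variability and fund the server. Otherwise, describe it as mainly recognizing secondary structure.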